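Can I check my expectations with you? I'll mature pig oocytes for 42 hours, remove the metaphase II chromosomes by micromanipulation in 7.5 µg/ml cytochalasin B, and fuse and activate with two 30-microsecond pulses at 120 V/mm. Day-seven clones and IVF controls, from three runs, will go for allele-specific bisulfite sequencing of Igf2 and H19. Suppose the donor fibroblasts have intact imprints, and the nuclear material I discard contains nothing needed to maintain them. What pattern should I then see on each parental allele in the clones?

If these clones gave a misleading answer despite normal IVF controls, I would look first at the manipulation, which those controls never undergo. Piercing the oocyte and withdrawing cytoplasm could remove maintenance factors or stress the embryo, and you might blame the resulting demethylation on the discarded nuclear material. However, a careful enucleation takes only a small fraction of the cytoplasm, the membrane reseals, and cytochalasin acts reversibly on actin. Erasing an imprint would require maintenance to fail substantially during cleavage, which such a small loss is unlikely to cause. Sham-manipulated, fertilized oocytes would become useful if you actually saw demethylation.

The other unseen step is enucleation itself. Retained oocyte chromosomes would contribute unmethylated H19 copies that could resemble imprint loss. They would have to persist in a sizeable share of embryos to change the pattern, which is unlikely with a routine DNA-stain check, and informative polymorphisms can expose them.

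On your assumptions, the clones should keep the donor's parent-specific pattern and broadly resemble the IVF controls. At the H19 imprinting control region, expect the paternal allele to be heavily methylated and the maternal allele largely unmethylated, giving roughly 50% overall. At Igf2 regions that are differentially methylated in the donor, typically DMR2, expect the paternal allele again to be the more methylated, although these secondary marks can be less sharply defined in blastocysts. Here, paternal and maternal refer to the parents of the fibroblast donor. You should see neither systematic paternal loss nor maternal gain at the control region.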